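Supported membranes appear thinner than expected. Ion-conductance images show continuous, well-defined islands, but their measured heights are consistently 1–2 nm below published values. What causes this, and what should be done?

The likeliest cause is a charge difference between membrane and substrate. Surface charge alters the ion current near the tip, so the pipette stops at different distances over each, which can easily shift a step by 1 to 2 nm. Image the same island at +100 and −100 mV, waiting 2 to 5 minutes after switching. A height difference indicates charge contrast. Using at least 150 mM salt, a bias of 50 to 100 mV and the smallest stable current drop helps, but can leave nanometre errors. Don't average the polarities: the standoff is greatest near zero charge and falls for either sign, so a strongly charged membrane can read low at both.

For thickness, measure the step between stacked bilayers if you have any, since identically charged surfaces have equal standoffs. Otherwise use AFM at about 100 pN. You can also correct the heights using Poisson–Nernst–Planck standoffs simulated for your pipette, but treat that as an estimate.

If polarity makes no difference, check the processing. Flattening with the islands included reduces their height, so level on bare substrate only and measure between the peaks of a height histogram. Use islands several pipette diameters wide, because small ones read low.

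Next, check that the published values are comparable. Fluid bilayers are roughly 1 nm thinner than gel phase ones, and AFM step heights include the water layer beneath, whereas diffraction thicknesses often run only between headgroups. Adsorbed lipid or protein on the surrounding substrate will also shrink the step.

If the gap remains, verify the z calibration on a step standard of about 10 to 20 nm, then measure the same preparation by low force AFM in the same buffer. Agreement would suggest the heights are real. For comparisons between similarly charged samples with the same substrate, pipette size and settings, a consistent offset is usually tolerable.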